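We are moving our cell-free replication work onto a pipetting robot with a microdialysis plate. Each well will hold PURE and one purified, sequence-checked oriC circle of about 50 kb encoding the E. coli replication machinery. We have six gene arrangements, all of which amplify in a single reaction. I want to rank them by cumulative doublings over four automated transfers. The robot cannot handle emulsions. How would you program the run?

A ranking from ordinary mix could penalize a good arrangement merely because a fast-replicating deletion circle arose early in its well. You needn't abandon the plate, though. Such circles probably form when large DNA breaks and is rejoined, and curbing that can protect a short run without emulsions.

Make both the reaction mix and the reservoir buffer 8% (w/v) in dextran 200,000 for every transfer. Calibrate for the viscosity, and pipette slowly to avoid shearing. Seed 10 µl at 50 pM against 150 µl across a 6–8 kDa membrane, then shake at 37°C for nine hours. Give each construct replicate wells and dextran-free partners throughout, because the opening rounds may reveal nothing.

Pause between transfers for a 0.5% agarose gel with standards, after allowing intermediates to finish. Total DNA fluorescence would count byproducts too. Have the robot dilute each well by its own ratio of full-length supercoiled output to input, and rank by the summed log2 ratios.

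This protection has had little testing across formats, so confirm that your last lanes stay clean, and sequence the winners.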